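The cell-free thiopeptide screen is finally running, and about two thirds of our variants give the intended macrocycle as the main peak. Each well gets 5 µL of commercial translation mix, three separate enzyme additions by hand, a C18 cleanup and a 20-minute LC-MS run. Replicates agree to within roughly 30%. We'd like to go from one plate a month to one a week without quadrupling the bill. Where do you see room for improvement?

I'd start with reaction volume and LC-MS time, which probably dominate the bill, then cut the handling.

1. Shorten the run to about five minutes on a short C18 column. For 96 wells, that cuts 32 hours to eight, so weekly plates use the same instrument time you use now. Keep the long method for ambiguous wells.
2. Try 2 to 2.5 µL of translation mix in sealed PCR plates with a heated lid. Keeping that cost flat requires 1.25 µL, which is much easier with a dispenser. Ask for bulk pricing too.
3. Replace C18 cleanup with three volumes of methanol, spin, and inject a small volume with the salt front diverted to waste. Check recovery of your most hydrophobic variants.
4. Use single-use enzyme aliquots and a multichannel. Test adding all the enzymes together before committing, and look 18 Da either side of the intended mass, because the timing of ring closure can change how many residues get dehydrated.
5. Put an internal standard in the quench to correct for recovery and injection. Your 30% scatter is fine for finding working variants, so screen once and repeat only hits and borderline cases.

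Validate the changes individually on about a dozen good, middling and failed variants, then keep parent and no-DNA controls on every plate. If instrument charges still dominate, pool four finished reactions whose products and likely intermediates have distinct masses.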